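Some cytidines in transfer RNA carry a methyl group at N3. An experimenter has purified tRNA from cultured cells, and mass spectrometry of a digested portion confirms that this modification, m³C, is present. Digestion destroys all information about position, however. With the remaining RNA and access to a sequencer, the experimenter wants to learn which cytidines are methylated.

A methyl at N3 disrupts base pairing, so a reverse transcriptase arriving there may stop, insert G anyway, or insert a wrong base and continue. If it passes with probability b and miscopies a fraction m of those passages, N modified templates yield N × b × m mutated read-through molecules. The enzyme should therefore maximize b × m.

Both factors describe one enzyme meeting one modification. Neither follows from the general inaccuracy of HIV-1 RT or the performance of RT-1306 at m¹A. ProtoScript II, although derived from M-MuLV, combines good bypass of m³C with strong misincorporation. Start with it, using its supplied buffer, 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. For tRNA, add 16 hours at 35 °C, an extension whose separate benefit is unproven.

Sequence context and buffer might alter the ranking, so estimate b × m on synthetic m³C RNA as mutated read-through reads divided by all reads reaching the site, including stops. In the tRNA, look mainly for C-to-T changes that fade after AlkB demethylation.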